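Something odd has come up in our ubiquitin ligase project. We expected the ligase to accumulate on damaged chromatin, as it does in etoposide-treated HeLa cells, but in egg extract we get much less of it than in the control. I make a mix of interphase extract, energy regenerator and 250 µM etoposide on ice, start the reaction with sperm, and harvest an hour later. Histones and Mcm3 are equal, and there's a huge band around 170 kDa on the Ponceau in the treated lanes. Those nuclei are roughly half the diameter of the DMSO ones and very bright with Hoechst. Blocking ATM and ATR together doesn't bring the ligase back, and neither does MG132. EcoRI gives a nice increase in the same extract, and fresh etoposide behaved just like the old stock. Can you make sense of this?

My best bet is that etoposide added before the sperm is impairing nuclear assembly. Topo II loads rapidly onto decondensing sperm chromatin, and the 170 kDa band is probably trapped topo IIα. Small, compact nuclei may import poorly, load less Cdc7 and replicate less, limiting ligase recruitment. The assembly defect doesn't need the checkpoint, so blocking ATM and ATR wouldn't fix it. Mcm3 loads before nuclei form, so it would still look normal, and HeLa nuclei already exist when treated. This timing effect may not hold in every extract, so check it in yours.

- Add etoposide after assembly, at 30 to 40 minutes, trying 25, 100 and 250 µM alongside your original condition and EcoRI. Normal-sized nuclei, a weaker 170 kDa band and restored recruitment would support this explanation.
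- Check GFP-NLS import and nucleotide incorporation, and blot for topo IIα and Cdc7.
- If healthy nuclei still don't recruit the ligase, compare γH2AX with EcoRI, then test EcoRI plus late etoposide to distinguish too few accessible breaks from interference with binding.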